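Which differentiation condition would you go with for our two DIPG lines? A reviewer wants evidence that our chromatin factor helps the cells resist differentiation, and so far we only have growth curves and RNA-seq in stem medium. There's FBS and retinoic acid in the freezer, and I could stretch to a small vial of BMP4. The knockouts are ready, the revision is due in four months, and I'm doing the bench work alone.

I'd use 10% FBS without growth factors as the main condition, for four to five weeks. You already have it, it is widely accepted, and it usually gives an obvious astrocyte-like shift. Both genotypes may flatten and die back at first, but H3K27M controls can then regrow floating spheres, revealing resistance that a short assay misses. BMP4 is a more defined confirmation, but responses vary between DIPG lines, so check their ACVR1 status. I'd skip retinoic acid as the least predictable.

1. Start a pilot of both lines now, with one million serum-naive cells per uncoated T25, since resistant cells are rare. Change half the medium twice weekly, return floating cells, and image weekly.
2. Stagger three independent comparisons of control and knockout in stem medium and serum, counting floating spheres in ten random fields at weeks four to five. Measure GFAP, AQP4, OLIG2 and SOX2 by qPCR, and stain for GFAP, OLIG2 and Ki67. Harvest spheres and attached cells separately, since attached controls can resemble knockouts.
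3. Some lines never regrow spheres, so also replate live cells in stem medium at 1 to 500 per well and score spheres after two to four weeks. Look for a larger drop in knockouts, relative to their own untreated baseline.
4. Start a rescue or second guide by month two, leaving the last month for writing.

Buy the BMP4 if either line barely responds to serum or the reviewer wants a defined cue, and use 50 ng/ml for about a week. Meanwhile, check your existing RNA-seq for astrocytic and oligodendrocyte precursor signatures, which could give you a panel without bench work.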